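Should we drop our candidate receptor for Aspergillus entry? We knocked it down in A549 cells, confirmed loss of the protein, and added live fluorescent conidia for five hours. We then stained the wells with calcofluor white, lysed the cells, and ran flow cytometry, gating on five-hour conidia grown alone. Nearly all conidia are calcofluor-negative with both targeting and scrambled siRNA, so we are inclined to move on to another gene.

Keep the candidate until you have measured entry by position. Conidia lying outside epithelial cells can stain weakly with calcofluor, so even time-matched cell-free gates may call almost everything internal and hide a real knockdown effect. Repeat both conditions with prelabeled conidia, fix, and stain host membranes with fluorescent wheat germ agglutinin. Acquire full-depth confocal z-stacks and accept only completely enclosed conidia as internal. Compare 100 × internal / (internal + surface-bound) across three independent experiments. The error may differ between cell lines, and these counts will reveal yours.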